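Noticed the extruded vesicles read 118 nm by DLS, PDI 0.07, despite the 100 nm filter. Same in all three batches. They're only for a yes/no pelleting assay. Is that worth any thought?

No, that's a normal result. Vesicles extruded through 100 nm pores commonly read around 110 to 130 nm by DLS, because they deform on the way through and the intensity-weighted average favours the larger ones. A PDI of 0.07 in three matching batches means they're uniform and reproducible, so go ahead and use them.

For the assay, what matters more is that they pellet, since buffer-filled vesicles this small can come down incompletely. Around 100,000 to 150,000 g for 30 to 60 minutes is a reasonable start, with a trace of fluorescent lipid to check recovery. If recovery is poor, load them with sucrose and dilute into iso-osmotic buffer. Pre-spin the protein and include a no-lipid tube so that aggregation doesn't read as a yes.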